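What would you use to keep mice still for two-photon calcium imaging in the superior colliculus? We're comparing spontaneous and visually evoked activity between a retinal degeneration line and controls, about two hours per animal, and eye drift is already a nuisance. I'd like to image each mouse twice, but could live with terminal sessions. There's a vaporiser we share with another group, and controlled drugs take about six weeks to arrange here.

I would image them awake and head-fixed. Spontaneous activity is half your comparison, and anaesthetics alter both collicular responses and the rhythmic firing of a degenerating retina, so they could hide or distort the difference between lines. You also get both sessions and need the vaporiser only for surgery.

Fit the headplate and window under isoflurane (3 to 4% for induction, 1.5 to 2% for maintenance), with meloxicam and local anaesthetic as agreed with your vet. If they require buprenorphine, order it now. Allow two to three weeks for recovery, then habituate over five to seven days, building from ten minutes to the full session in a tube or on a wheel. A plug that gently presses on the colliculus reduces brain motion.

Awake mice still move their eyes, but mostly in discrete saccades that you can detect. Film the eye in infrared, discard trials with saccades, and compare the lines at matched pupil size and running state. Check how many trials each group loses, since eye stability may differ between them. Large stimuli help, as does shielding the objective from the screen. Remember that the laser can itself excite the retina, so keep power low and matched.

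If awake imaging is not feasible, use light isoflurane (0.5 to 0.8%) with chlorprothixene (about 1 mg/kg), keeping the mouse at 37 degrees with a thin film of silicone oil on the eyes. That allows recovery and usually steadies the eye, though slow drift can persist. Record a few mice of each line both awake and anaesthetised first, because isoflurane may damp the retinal rhythm and a null result under it alone would be hard to trust.

Ketamine/xylazine is not worth the wait for routine imaging, as depth fluctuates and it can cloud the lens. If you need an absolutely fixed eye for fine receptive field mapping, make the second session terminal, with anaesthesia, neuromuscular blockade and ventilation, which requires specific approval and heart rate monitoring. If you also measure spontaneous activity in that session, I would wait for ketamine/xylazine and use it in both lines, since urethane, the usual terminal choice, can slow the retinal rhythm and make it artificially regular, at least in rd1.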